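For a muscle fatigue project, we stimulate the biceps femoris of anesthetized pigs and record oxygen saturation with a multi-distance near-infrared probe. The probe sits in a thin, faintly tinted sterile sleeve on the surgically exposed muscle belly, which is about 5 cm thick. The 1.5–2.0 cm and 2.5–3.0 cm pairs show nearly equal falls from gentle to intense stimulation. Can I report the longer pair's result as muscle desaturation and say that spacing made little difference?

Yes, you can. Matching falls are misleading when light has to cross subcutaneous fat before reaching muscle. Fat then occupies part of the volume sampled at both spacings and, because it desaturates less, can reduce both falls similarly. With a probe on intact skin, you would need to relate each animal's fall to fat thickness and compare total hemoglobin between pairs.

Your probe rests on exposed muscle, so that layer is absent, and the belly is thick enough to contain essentially all of the sampled volume. The sleeve is a different kind of layer. A thin, uniform absorber dims each detector by about the same factor, shifting the intercept of log amplitude against distance while barely changing the slope used to calculate saturation.

Go ahead with SmO2 = 100 × HbO/(HbO + HbR). Subtract the intense-stimulation value from the gentle-stimulation value for each pig, and report the mean fall with its confidence interval. Describe the probe placement, note that the signal includes myoglobin, and say that the shorter pair gave a similar result.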